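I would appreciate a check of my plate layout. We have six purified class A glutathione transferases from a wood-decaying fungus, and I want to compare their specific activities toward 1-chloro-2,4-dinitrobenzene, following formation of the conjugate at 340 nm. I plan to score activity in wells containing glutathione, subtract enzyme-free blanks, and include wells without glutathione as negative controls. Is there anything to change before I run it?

Go ahead with your layout, scoring activity with glutathione and keeping the wells without it as negative controls.

Such wells need a different reading when fungal class A enzymes are given 4-methylumbelliferyl acetate. They can slowly cleave that ester unaided, and glutathione accelerates some isoforms while hiding others, so both conditions must be scored. You are measuring the glutathione conjugate of chlorodinitrobenzene. Glutathione is part of that product, so none can form in its absence, and your controls cannot conceal conjugating activity.

1. Start with 1 mM glutathione and 1 mM chlorodinitrobenzene in 100 mM potassium phosphate, pH 6.5. Keep the temperature and the small amount of stock solvent equal across wells.

2. Set up replicate complete reactions, enzyme-free blanks containing both substrates, and your controls lacking glutathione. Include several dilutions of each protein, because isoforms can differ widely.

3. Add chlorodinitrobenzene last, mix, and follow absorbance at 340 nm for about five minutes. Fit the early, straight portion of each trace.

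4. Subtract the enzyme-free slope, which accounts for spontaneous conjugation. The controls lacking glutathione should be essentially flat. If they drift, look for precipitation or glutathione carried over from purification.

5. Divide the corrected absorbance change per minute by 9.6 per mM per cm and by the actual path length in centimeters. This gives mM per minute. Multiply by the reaction volume in milliliters and divide by milligrams of protein to obtain µmol per minute per mg.

6. Confirm that the rate scales with the amount of enzyme, and compare isoforms within that range.

Report any isoform that stays at blank level as having no detectable activity toward this substrate under your conditions. That answers your question, although it does not show that the protein is misfolded or unable to bind ligands.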